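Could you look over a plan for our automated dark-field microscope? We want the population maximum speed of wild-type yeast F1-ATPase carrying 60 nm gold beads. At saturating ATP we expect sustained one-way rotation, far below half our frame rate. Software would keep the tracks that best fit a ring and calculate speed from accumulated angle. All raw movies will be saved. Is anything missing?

Test the ring filter before reporting a speed. With this enzyme and bead, choosing circles by hand and timing their angles gives a maximum about 20% below that from selection and measurement by power spectrum. If software behaves similarly, your figure will be low too.

Track every bead, discarding pairs and tracks that jump between beads. Compute the two-sided power spectrum of x + iy and subtract reverse from forward power. For beads with a clear forward peak above the drift frequencies, fit a Gaussian. Its center gives revolutions per second.

First compare angle and spectral speeds on the software's picks, omitting traces with over 2% of points within one-third of the orbit radius from the center. If they disagree, inspect center crossings, pauses and frame rate. Then compare the picks' spectral speeds with those of all remaining rotors, pooling enough to resolve 20%.

"Can we count on spectra improving our number?"

No. The gap isn't established for automatic selection. Switch if the picks are slower, and keep your pipeline if both comparisons agree.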